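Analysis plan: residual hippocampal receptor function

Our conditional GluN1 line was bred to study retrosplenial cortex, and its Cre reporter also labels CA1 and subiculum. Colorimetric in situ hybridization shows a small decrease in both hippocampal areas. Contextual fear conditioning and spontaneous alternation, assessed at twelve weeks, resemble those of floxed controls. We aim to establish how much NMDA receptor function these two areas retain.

The usual first move would be to express staining as a percentage of control and cite normal behavior as confirmation. This could miss loss in roughly half the neurons. Recombination occurs cell by cell, staining is nonlinear, and intact neurons probably mask their neighbors and may sustain behavior. That magnitude has limited support and may differ here, so we will score cells directly.

1. We will sample CA1 and subiculum separately, covering the relevant layers in several twelve-week-old mutants and floxed controls. The reporter will only guide sampling, since it requires one recombination event and knockout requires two.
2. We will plan for n = 3.84p(1−p)/d² independent cells per area, where p is the expected negative fraction and d is the margin. Assuming p = 0.5 and d = 0.15 gives 43 cells, with more needed when cells share animals.
3. We will record spontaneous excitatory currents near −77 mV in magnesium-free solution supplemented with 15 µM glycine and GABA receptor blockers.
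4. We will add 20 µM NBQX. Cells with persisting slow events that 50 µM D-AP5 abolishes will count as positive. Cells with only fast events, all eliminated by NBQX, will count as negative.
5. We will verify that essentially all control cells are positive and that negative cells had clear events before blockade. Their twenty largest events over two minutes should rise and decay faster than those of positive cells.
6. We will report negative cells divided by cells tested, the animal count and an exact 95% binomial interval, allowing for clustering by animal. Averaged currents would not distinguish mosaic loss from uniform reduction.

Conclusions will apply to synaptic receptors, and behavior will be described separately as preserved task performance. If recordings prove impossible, we will write: "The small decrease in GluN1 mRNA signal is consistent with mosaic deletion. Many neurons may lack functional NMDA receptors, which we did not test directly."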